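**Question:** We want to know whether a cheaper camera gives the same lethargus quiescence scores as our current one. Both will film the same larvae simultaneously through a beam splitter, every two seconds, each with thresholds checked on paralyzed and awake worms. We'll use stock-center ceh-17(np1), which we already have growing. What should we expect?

**Best answer:** Most people would worry that sensor noise will be scored as movement, but your paralyzed-worm calibration covers that.

What catches my eye is a collection strain used as supplied. Such strains can harbor extra mutations whose effects get assigned to the named gene. Yours carries fln-2(ot611), and that or another variant brings its total quiescence close to normal, although outcrossed ceh-17 mutants sleep less.

For this to mislead you, however, you'd have to be inferring something about the gene. Your cameras see the same animal at the same moment. Whatever the background does to its sleep appears in both movies, and can't create a disagreement between them.

Expect roughly ordinary totals, and close agreement if the cheaper camera resolves small movements equally well. Use the worms you have, calculate quiescent fractions in ten-minute windows, and examine the paired differences animal by animal.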